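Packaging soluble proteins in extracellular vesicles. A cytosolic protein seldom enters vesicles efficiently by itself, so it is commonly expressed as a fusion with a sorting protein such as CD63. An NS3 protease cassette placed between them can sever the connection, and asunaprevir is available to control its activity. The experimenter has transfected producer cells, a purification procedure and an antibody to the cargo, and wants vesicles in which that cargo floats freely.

Most people would first add the inhibitor to protect the fusion during sorting, then remove it and warm the vesicles. Unfortunately, cleavage does not appreciably resume within 72 hours at either 22 or 37°C. Residual drug may play a part, although drug-free vesicles also stop cleaving once isolated.

The protection is also unnecessary, as the enzyme appears to act slowly enough for some intact fusion to be sorted. Culture the cells for 48 hours without asunaprevir, isolate the vesicles at 4°C, and use them fresh or store them at −80°C.

Immunoblot the product alongside a 3 µM asunaprevir control and an unanchored cargo control. Express release as F/(F + U), where F is free signal and U is uncleaved signal. Calculate F per particle as well, since a high ratio can conceal poor loading. Enclosed cargo withstands proteinase K until detergent is supplied.

If little is released, alter the production conditions or linker. A DnaB mini-intein modified for C-terminal cleavage can load more free cargo. These recommendations rest on one cargo and one producer line, so confirm them for each new construct.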